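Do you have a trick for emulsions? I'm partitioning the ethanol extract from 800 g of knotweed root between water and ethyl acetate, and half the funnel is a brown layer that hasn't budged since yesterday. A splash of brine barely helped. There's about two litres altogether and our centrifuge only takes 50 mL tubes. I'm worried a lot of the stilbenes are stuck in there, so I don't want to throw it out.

Filter the brown layer through Celite. Root extract emulsions are usually held together by fine solids and precipitated tannins, and often collapse once those are removed. Draw off any clear layers first, then stir a few spoonfuls of Celite into the emulsion and pull it through a damp 2 to 3 cm pad on a wide Büchner funnel with gentle vacuum. Scrape the surface if it clogs. Wash the cake with two or three 100 mL portions of ethyl acetate and return the filtrate to the separating funnel.

If it still won't split, suspect leftover ethanol, which makes the phases more miscible. This becomes the likeliest cause if you only concentrated the extract to a thin syrup. Strip the organic solvent at 35 to 40 °C in an oversized flask, since it will foam, then dilute with water and add fresh ethyl acetate. You may also just need more salt, as a splash does little in two litres. Aim for 100 to 200 g per litre of aqueous phase.

To choose quickly, take three 10 mL samples of emulsion. Filter one, add 2 g of salt to another, and evaporate and repartition the third, then scale up whichever clears. Any stubborn remainder should be small enough to centrifuge for ten minutes at about 3,000 g in capped polypropylene tubes. Failing that, dry it onto Celite and wash the powder with ethyl acetate, then methanol.

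You're right to keep it, because the trapped ethyl acetate will carry resveratrol. Much of the piceid can stay in the water, so check that and a methanol rinse of the cake by TLC or HPLC before discarding either, and use n-butanol to recover it from the water. Cover everything with foil to limit isomerisation, and mix the next extractions by gentle inversion.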